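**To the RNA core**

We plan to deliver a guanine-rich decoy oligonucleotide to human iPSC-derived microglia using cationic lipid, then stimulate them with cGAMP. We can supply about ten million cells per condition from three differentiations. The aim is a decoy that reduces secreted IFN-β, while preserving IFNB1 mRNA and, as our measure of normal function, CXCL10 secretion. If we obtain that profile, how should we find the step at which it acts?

**Reply**

Before choosing a method, we would question having a lone protein stand for normal function. Translation can be switched off for most messages yet maintained for some. If the benchmark belongs to the second group, a cell-wide effect passes for a targeted one.

Your desired profile is also what monocytes show after transfection with G-rich, ODN2216-like DNA. Their global translation and viability fall, interferon is silenced, and CXCL10 escapes. We don't know that microglia respond likewise, but if they do, your criteria would select a damaging decoy and steer you towards an interferon-specific mechanism that isn't there.

CXCL10 secretion therefore can't serve as evidence of health or intact synthesis, and we propose polysome profiling. Please prepare untreated cells, stimulus plus decoy, and stimulus plus an equal mass of a control with the guanine runs changed to thymines. Measure viability in each. About eight hours after transfection, add 100 µg/ml cycloheximide and bring us cytosolic lysates.

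We will run 10–50% sucrose gradients, read global polysome loss at 254 nm, and add equal foreign RNA to four fractions before extraction and RT-qPCR. If your cells behave like monocytes, the polysomes should dwindle, with IFNB1 shifting to lighter fractions and CXCL10 to heavier ones.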